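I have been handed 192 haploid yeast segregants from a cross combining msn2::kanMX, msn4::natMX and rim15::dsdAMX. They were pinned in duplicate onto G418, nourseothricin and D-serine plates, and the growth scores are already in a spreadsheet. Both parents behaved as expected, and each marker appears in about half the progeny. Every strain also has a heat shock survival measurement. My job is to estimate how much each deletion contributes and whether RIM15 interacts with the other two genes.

Both interactions I care about depend on the D-serine column, and those calls can be wrong much more often than antibiotic calls. With balanced alleles and random, symmetric errors at rate e, effects and interactions scale by about 1 − 2e, so miscalling one strain in ten would cost me a fifth of the signal. Errors that follow fitness could even create an interaction.

Do the existing checks protect me? Duplicate pins repeat systematic mistakes, the parents cover only two backgrounds, and opposite errors cancel in the segregation ratio.

So I will type RIM15 by colony PCR in all 192 phenotyped stocks. One flanking primer, one cassette primer and one native-gene primer will give a different product size for each allele. I'll include both parents and a no-template control, repeat blanks, and restreak strains with two bands to check ploidy. About 30 strains across the genotypes will do for spot-checking the antibiotic loci.

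Evidence on the usual error rate is thin, so I'll count my own disagreements and retest them from single colonies. Only final calls go into the model, with unresolved ones left missing.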